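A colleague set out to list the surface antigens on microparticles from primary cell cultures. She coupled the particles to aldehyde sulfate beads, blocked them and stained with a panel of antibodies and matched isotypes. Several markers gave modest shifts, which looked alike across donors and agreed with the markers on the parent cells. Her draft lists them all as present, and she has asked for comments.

The draft needs microparticles known to lack each antigen. Antibodies can bind such particles more strongly than isotypes do, and this can recur with every donor, whatever the parent cells express. I would repeat the work as follows.

1. For each marker, choose cells confirmed to lack it, preferably several types. Prepare test and negative particles identically in serum-free medium. Add a positive control, such as platelet microparticles stained for CD41.

2. Filter and titrate each antibody. Use equal particle amounts and the same clone, fluorochrome and concentration throughout.

3. Test every antibody on blocked, particle-free beads. Glycine plus 5% bovine serum albumin can suffice, but experience differs between labs. Clean beads rule out only binding to the beads themselves.

4. If background remains, try staining before coupling. Stain about 15 µg of particle protein in 100 µl for 15 minutes, then wash for one hour at 20,000 × g. Resuspend in 1 ml, add 1 µl of 4 µm beads, leave overnight at 4°C and wash at 300 × g. Neither order is proven superior, and both need the negative particles. Process antibody alone too, because ultracentrifugation can retain antibody aggregates and it is unclear whether this slower spin does.

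5. If you also run particles without beads, inspect annexin V-positive and annexin V-negative events separately. Lysis in 0.05% Triton distinguishes vesicles from protein complexes but cannot show that staining is specific.

6. Subtract negative particle fluorescence from test fluorescence for each antibody. List a marker only when the difference consistently exceeds the variation among negative preparations. Where both shift similarly, write "no specific staining detected". Verify weak or central findings by immunogold electron microscopy.

A marker that fails could still be on small or dim vesicles, on exosomes or on particles from activated cells. Evidence about this background covers few markers, so measure it for each antibody. The approach also depends on known cellular origin and will not transfer directly to plasma or urine.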